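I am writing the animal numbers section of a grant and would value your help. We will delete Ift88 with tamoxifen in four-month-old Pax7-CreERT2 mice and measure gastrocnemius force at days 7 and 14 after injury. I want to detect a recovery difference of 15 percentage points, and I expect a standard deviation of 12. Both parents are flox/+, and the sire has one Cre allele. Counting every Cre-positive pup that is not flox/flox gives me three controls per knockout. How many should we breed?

Recovery values from your cross will come from mice with two, one or no working Ift88 copies in their muscle stem cells. The one-copy animals can have reduced ciliation and poorer regeneration, and they would supply two thirds of your controls. If they carry a fraction h of the knockout deficit, your 15 points become 15(1 − 2h/3), or 10 points at h = 0.5. Once h exceeds roughly 0.3, that shrinkage costs more power than tripling the controls gains.

Build the proposal around Cre-positive +/+ controls instead, with tamoxifen given to every group.

For 80% power at 5% significance, n ≈ 16(12/15)², which rounds up to 11 mice per group. Cre-positive knockouts and Cre-positive +/+ controls each occur once in eight pups, so budget for about 88 pups.

List any Cre-positive heterozygotes you keep as a separate gene dosage arm. Little evidence exists on how impaired they are, so score their ciliation, normalize force to each mouse's baseline, and calculate h as (control − heterozygote)/(control − knockout).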